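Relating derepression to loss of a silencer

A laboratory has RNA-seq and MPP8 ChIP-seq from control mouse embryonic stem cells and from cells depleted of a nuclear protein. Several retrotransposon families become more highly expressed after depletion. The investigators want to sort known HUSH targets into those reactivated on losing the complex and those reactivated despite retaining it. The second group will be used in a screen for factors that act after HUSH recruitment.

The usual approach is to score an element as retaining HUSH whenever its MPP8 signal holds steady or increases, but this can fill the screen with elements that have lost the complex. MPP8 has a HUSH-independent presence on chromatin, particularly at TRIM28-bound LTRs, and gains from that source can conceal HUSH loss at authentic targets.

Build the groups from TASOR, the defining subunit. Profile it in control and depleted cells, ideally with an endogenous tag, and take control peaks containing both proteins as targets. Stratify these by TRIM28 occupancy, repeat family and H3K9me3. Compute log2(depleted/control) from normalized signal for each protein, and only then join the results to the expression data.

An element enters the retained group only if TASOR is maintained. One that loses TASOR while gaining MPP8 belongs in the lost group. Without TASOR data, leave TRIM28-bound elements unassigned.

This behavior is documented in just one cell type, and no general correction exists. Compare the two subunits directly for each new perturbation.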